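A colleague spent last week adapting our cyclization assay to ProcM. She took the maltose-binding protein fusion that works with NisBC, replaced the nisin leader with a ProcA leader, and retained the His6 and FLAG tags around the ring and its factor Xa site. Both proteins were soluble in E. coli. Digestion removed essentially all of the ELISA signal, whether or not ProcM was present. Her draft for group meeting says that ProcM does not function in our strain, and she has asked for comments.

The result shows that this particular peptide did not become resistant. It does not yet show that ProcM is inactive. Keeping the tags looks like good control of variables, but they are part of what the enzyme must modify, and their suitability has to be judged again for each synthetase. FLAG is acidic and densely charged. Next to a ring, it can be compatible with NisBC and yet block product formation by ProcM, however many natural cores ProcM accepts.

I recommend the following work, of which the second step matters most.

1. Read through everything after the leader, including linkers, and mark concentrated charge near the ring.

2. Substitute the more neutral HA for FLAG, leaving His6, the leader and the ring untouched. Express the old and new constructs together in one experiment, in separate cultures.

3. Capture each through His6 and detect its other tag, with and without factor Xa. Percent resistance equals 100 × (digested signal ÷ mock-digested signal).

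4. Measure background without ProcM and with the serine and cysteine individually changed to alanine. Add a variant with threonine in place of serine. Dehydrated threonine cyclizes less readily by itself, so resistance that drops but persists supports closure by the enzyme.

5. If HA remains at background, give ProcM a natural precursor before redesigning the ring. Look for a loss of 18 Da per dehydration, and establish rings by fragmentation because closure is mass-neutral.

6. Repeat any successful assay in the fusion we finally intend to use. For phage, that means a linker to the C-terminus of pIII, which keeps the precursor with the enzyme in the cytoplasm before assembly.

Rescue is not guaranteed. The evidence is sparse, no charge threshold is known, and either dehydration or cyclization could be the blocked step. For now, the draft should say that no ring was detected with the FLAG reporter and that ProcM activity remains unresolved.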